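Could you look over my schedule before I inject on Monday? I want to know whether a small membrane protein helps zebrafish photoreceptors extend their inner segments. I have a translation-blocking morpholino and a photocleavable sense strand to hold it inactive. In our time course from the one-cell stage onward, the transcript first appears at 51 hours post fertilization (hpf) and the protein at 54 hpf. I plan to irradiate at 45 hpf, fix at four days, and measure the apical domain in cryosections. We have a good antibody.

Your 45 hpf exposure is a sensible choice. Irradiating so close to differentiation, which begins around 52 hpf, causes trouble when the cells already contain the protein. A morpholino only stops new synthesis, so the existing supply keeps working until it decays. For polarity proteins that the retina has been using all along, the lead can approach a day, which means irradiating at about 30 hpf.

Your transcript, however, does not appear until 51 hpf. There is no protein to clear, and the morpholino will be free six hours before its target arrives. Go ahead as follows.

1. Anneal the morpholino to the sense strand at about 1:1, inject as usual, and protect the embryos from activating light.

2. Calibrate the lamp by irradiating a batch at 5 hpf and checking that it reproduces the conventional knockdown. Try exposures from 5 to about 20 minutes, since setups differ.

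3. Irradiate the experimental group at 45 hpf. Expose some uninjected embryos too, to reveal any damage from the light.

4. Keep injected, unirradiated siblings until fixation, because the caging can leak over several days.

5. Stain a few embryos shortly after 54 hpf, once controls show a clear signal, and again at four days. This tells you whether you prevented the protein from appearing and kept it down.

6. Fix the rest at four days. Confirm that photoreceptors have differentiated, and count them before interpreting their shape.

7. Calculate the apical fraction by dividing the distance from the outer limiting membrane to the inner segment tip by the distance from the outer plexiform layer to that tip. Report it with the counts.

If the protein stays absent, you can read the outcome as you would any controlled knockdown.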